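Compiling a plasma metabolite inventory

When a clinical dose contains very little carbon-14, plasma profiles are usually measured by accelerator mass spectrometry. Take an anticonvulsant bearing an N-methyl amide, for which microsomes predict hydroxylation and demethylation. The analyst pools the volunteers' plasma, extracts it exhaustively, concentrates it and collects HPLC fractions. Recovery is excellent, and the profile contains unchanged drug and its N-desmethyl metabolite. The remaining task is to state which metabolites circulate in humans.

A radioprofile describes the extract as it stands at the end of preparation. Over hours of handling, an N-hydroxymethyl metabolite may turn into the N-desmethyl compound with no loss of label. The first is then understated, possibly to zero, and the second is overstated by the amount converted. Neither recovery nor LC-MS of that extract exposes the change.

The inventory therefore needs a second preparation. Before pooling, freeze separate portions from across the sampling period. Thaw these just before analysis, remove protein with one cold precipitation, and omit evaporation. Examine both preparations together by high-resolution LC-MS, targeting every predicted metabolite, including oxygen gain (+15.995 Da) and demethylation (−14.016 Da). Establish identity by retention and fragmentation, then compare signals relative to parent.

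A compound present only after the short preparation belongs in the inventory, although its amount remains unknown without a calibrated, stability-controlled assay. Its product's peak may contain both species. How often such conversion occurs is not established, but it can be tested for any drug by processing spiked blank plasma both ways.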